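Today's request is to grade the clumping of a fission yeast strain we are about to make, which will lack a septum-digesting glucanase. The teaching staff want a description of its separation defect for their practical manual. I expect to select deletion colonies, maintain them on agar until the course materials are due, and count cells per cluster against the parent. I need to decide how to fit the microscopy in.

I should do the microscopy first. In Campylobacter jejuni lacking its separation amidase, restreaking softens chaining and poor growth without any suppressor showing in the sequence, going by visual comparisons alone. That leaves yeast an open question, so I'll assume neither recovery nor stability. A single late count couldn't tell me which had happened, and an early one costs an afternoon. I'll log transfers, count clusters from the first isolates, and recount five passages later on equally old plates. The manual will grade the defect from the early counts and list the later ones beside them.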